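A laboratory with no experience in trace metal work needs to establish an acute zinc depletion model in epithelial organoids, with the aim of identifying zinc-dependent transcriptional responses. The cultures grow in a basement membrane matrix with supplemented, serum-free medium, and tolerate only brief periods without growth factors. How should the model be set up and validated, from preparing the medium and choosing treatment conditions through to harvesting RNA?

I would use a short TPEN treatment in complete medium. This keeps growth factors present and reaches intracellular zinc despite the zinc in the matrix and supplements.

- Prepare 10 mM TPEN in DMSO and freeze aliquots. Make 10 mM zinc sulfate in ultrapure water, since phosphate precipitates zinc. Use disposable plastic and single lots of matrix and supplements.
- Standardize dome volume and organoid age, and feed the day before to avoid a fresh growth factor response.
- Pilot 0, 2, 5, 10 and 20 µM for 2, 4 and 8 hours. Albumin and supplemental zinc can push the required dose higher.
- Choose the mildest condition that lowers MT1, MT2 and SLC30A1 transcripts without raising caspase-3/7 activity. FluoZin-3 AM provides supporting evidence.
- Compare vehicle, TPEN, TPEN plus equimolar zinc, and zinc alone in at least three independent cultures, ideally four.
- Run the permeant Cu(I)-selective chelator PSP-2 alongside, with and without equimolar Cu(I), piloting around 10 µM for viability and copper loss. In oxygenated cultures, TPEN can strip tightly bound Cu(I) by trapping it as Cu(II). Zinc blocks this too, so rescue cannot identify the metal.
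- Remove the medium and lyse domes directly in TRIzol, since matrix recovery alters transcription. Follow with column cleanup and DNase, aiming for a RIN above 8.

Prioritize genes that respond early, normalize with zinc and are unaffected by PSP-2. Those that also respond to PSP-2, but not its loaded form, may reflect copper loss. Because TPEN also binds manganese and iron, confirm key hits using Chelex-treated medium with the other metals, calcium and magnesium restored, checked by ICP-MS, with or without zinc. That slower approach is also the fallback if TPEN proves too toxic.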